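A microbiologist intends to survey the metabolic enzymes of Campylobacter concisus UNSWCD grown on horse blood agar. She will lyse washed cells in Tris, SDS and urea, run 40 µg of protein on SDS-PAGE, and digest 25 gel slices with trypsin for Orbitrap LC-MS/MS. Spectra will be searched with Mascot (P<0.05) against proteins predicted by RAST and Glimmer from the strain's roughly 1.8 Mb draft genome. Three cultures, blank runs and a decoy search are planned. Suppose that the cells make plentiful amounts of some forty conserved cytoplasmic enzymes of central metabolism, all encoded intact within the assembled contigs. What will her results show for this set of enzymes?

The search can only identify proteins in its database, so I first wonder whether gene prediction could leave these enzymes out. Gene finders mainly miss very short, compositionally unusual or broken genes. Conserved central metabolic enzymes have long, typical reading frames with recognisable homologs, and these are all intact in the contigs. With both RAST and Glimmer, I would expect almost no omissions. A misplaced start codon would cost an N-terminal peptide or two, leaving plenty for identification.

Could horse blood proteins obscure them? Some haemoglobin and albumin may survive washing, but they would concentrate in a few of the 25 slices, and their peptides would rarely be mistaken for bacterial ones. Soluble cytoplasmic proteins extract well in SDS and urea, and 40 µg fractionated this way is ample for an Orbitrap to sample the abundant proteins of such a small proteome.

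I expect her to identify all or nearly all of the forty enzymes confidently, most with multiple peptides and in all three cultures. An occasional small subunit might be missed, but the results should correctly show that this set of enzymes is expressed.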